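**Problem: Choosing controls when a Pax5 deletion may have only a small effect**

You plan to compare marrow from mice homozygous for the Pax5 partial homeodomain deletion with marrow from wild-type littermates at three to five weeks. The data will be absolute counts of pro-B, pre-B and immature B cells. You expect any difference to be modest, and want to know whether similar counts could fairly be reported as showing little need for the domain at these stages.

**What to consider:** A homozygous deletion can understate a domain's importance when the mutant protein is overexpressed. Pax5 deletions that remove CRD1 raise the protein roughly two- to threefold in mouse pro-B cells, and the excess probably makes up for some lost activity. Those alleles call for an additional group carrying the deletion over a null, with protein measured at each dose.

**Whether it applies:** It does not apply to the partial homeodomain deletion, which leaves the Pax5 level unchanged. Your two groups have the same dose, so there is no surplus that could hide a defect.

**Action:** Keep the planned genotypes. Choose the number of mice according to the smallest difference you would care about, draw them from several litters, and stain mutants and controls in the same session. Treat each mouse as one replicate and give a confidence interval for each difference. If the counts are similar and the intervals are narrow, report that the domain contributes little to cell numbers at these stages under the conditions tested.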